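Agreement among measurements is weak evidence when one limitation affects them all.

In fruit flies, silencing a gene and cutting it in body cells can both leave adults immobile, although flies inheriting no working copy move normally. Both tests rely on a symptom with many causes, so their agreement possibly reflects two unrelated artifacts.

In yeast, a lawn next to a toxin producer may show no clear zone, no death stain and no fall in colony counts, while its cells slowly change shape. Three tests of growth or survival overlook that response together.

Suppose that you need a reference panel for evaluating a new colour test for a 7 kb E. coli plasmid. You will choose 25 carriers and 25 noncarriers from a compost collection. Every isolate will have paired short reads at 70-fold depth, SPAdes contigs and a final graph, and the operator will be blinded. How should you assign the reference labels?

Two of those resources have a single origin, which suggests this comparison.

| Case | Agreeing tests | Common limitation | Independent evidence |
|---|---|---|---|
| Flies | Silencing, cutting | Nonspecific symptom | Inherited nulls |
| Yeast | Clearing, stain, counts | Blind to shape | Microscopy |
| Panel | Contigs, graph | Same simplification | Reads |

The cases share a pattern, not a mechanism. As with the yeast, the danger here is a false negative. A carrier would enter the panel as a noncarrier, and the colour test would be blamed for correctly detecting it.

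A standard SPAdes assembly can retain no trace of a plasmid that its reads could reconstruct, so never assign "noncarrier" without examining those reads. Map them to the plasmid and the isolate's assembly jointly, so that shared sequence is recognised as ambiguous. Measure breadth of coverage and depth relative to the chromosome, using confirmed controls to set thresholds. Relabel nearly complete, carrier-like coverage as presence, and resolve intermediate cases by PCR on the sequenced extract. Fill the 25 negative places only with isolates lacking plasmid-specific coverage.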